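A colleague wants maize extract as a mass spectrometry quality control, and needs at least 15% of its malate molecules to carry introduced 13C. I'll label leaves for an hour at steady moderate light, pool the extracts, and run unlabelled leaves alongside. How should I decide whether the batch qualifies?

Natural 13C could pass for introduced label, but the unlabelled leaves let me correct for it.

The simple readout is an all-inclusive count, and those overstate any one contributor. Titrating beads loaded with quantum dots overstates coupling sites, probably in part by counting the dots' coating. Similarly, hour-long labelling probably includes non-photosynthetic malate. Labs' findings are mixed, so anyone sizing the C4 pool should check that ceiling against the first 20 s of malate labelling regressed on aspartate's.

The mistake only arises, though, if I call the labelled malate photosynthetic. My colleague needs labelled molecules of any origin, and slowly labelled ones serve equally well. I'll measure the corrected unlabelled percentage in the pooled extract, subtract it from 100, and pass the batch if that reaches 15%.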